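A glowing spine on a PET scan seems to show that injected, radiolabelled cells have settled there. Yet dying cells release their radioactive metal, which circulates and lodges in bone, so the scan overstates how many cells arrived.

Similarly, an antibody-coated nanovial, a tiny cup holding one cell, seems to show that its occupant secretes. During bulk loading, though, antibody from other cells drifts in and sticks. In both cases the signal is real but its address misleads.

Exercise.

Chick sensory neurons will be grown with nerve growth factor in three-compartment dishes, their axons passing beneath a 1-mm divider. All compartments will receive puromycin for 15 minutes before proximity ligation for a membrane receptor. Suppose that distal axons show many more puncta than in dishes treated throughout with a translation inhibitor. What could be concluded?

Solution. A durable tag is again being read after time for travel. Cell bodies match the injected cells or strong secretors, and axons match the bone or wrongly coated cup. Any transfer would exaggerate local production. The inhibitor removes signal from all sources, so we could conclude only that newly made receptor was detected in axons, with its origin unresolved.

In rat cortical neurons, a purely somatic pulse can give axonal signal 750 µm away within 15 minutes. The route is unknown, and chick neurons need their own test. Apply puromycin only to the distal compartment, kept at a lower fluid level, and fix immediately. Cell bodies should stay blank while axons exceed an inhibitor-pretreated background. In sister dishes, label only cell bodies and count axonal puncta at matched distances to measure crossover.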